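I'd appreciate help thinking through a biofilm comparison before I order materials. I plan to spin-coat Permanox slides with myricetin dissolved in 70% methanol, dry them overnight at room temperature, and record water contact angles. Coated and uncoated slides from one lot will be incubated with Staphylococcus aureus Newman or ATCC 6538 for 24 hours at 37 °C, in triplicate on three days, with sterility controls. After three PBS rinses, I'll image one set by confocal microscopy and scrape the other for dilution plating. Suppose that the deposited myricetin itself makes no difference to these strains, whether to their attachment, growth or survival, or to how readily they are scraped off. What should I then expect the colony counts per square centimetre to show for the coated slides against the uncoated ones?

Consider what a bacterium meets when it settles on one of these slides. The coated surface has seen 70% methanol and the uncoated one has not, so solvent is a possible difference even with myricetin inert. But spinning leaves only a very thin liquid film, which evaporates within minutes, and the slide then dries overnight. Harming S. aureus would take methanol at roughly percent levels in the medium, and any remaining trace would be orders of magnitude below that.

The cell could instead encounter plastic that the solvent had changed. Permanox is an alcohol-resistant polyolefin, however, so a brief exposure should not swell, etch or craze it. A slight change in wettability is conceivable, but within minutes of immersion, components of the medium begin to coat both surfaces, softening such differences. The attached cells then divide for many hours, and later arrivals increasingly stick to other cells and matrix. To shift the 24-hour count clearly beyond ordinary scraping and plating scatter, roughly twofold, the solvent would need to cause a substantial, lasting change in the surface. That is unlikely here. A different contact angle could simply reflect the deposited myricetin and would not by itself predict different counts.

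At harvest, the cells experience the same three rinses, scraping and dilution on either slide. S. aureus tolerates short waits in PBS well. Some cells will wash away and clumps will lower the colony count, but under your assumption those losses should be alike in both groups.

You should therefore expect about the same colony counts per square centimetre on coated and uncoated slides, with a ratio near one for each strain, although Newman and ATCC 6538 may differ from each other. A slide spun with solvent alone would be a cheap confirmation, but I would expect it to match, and I see no reason to hold up your order.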